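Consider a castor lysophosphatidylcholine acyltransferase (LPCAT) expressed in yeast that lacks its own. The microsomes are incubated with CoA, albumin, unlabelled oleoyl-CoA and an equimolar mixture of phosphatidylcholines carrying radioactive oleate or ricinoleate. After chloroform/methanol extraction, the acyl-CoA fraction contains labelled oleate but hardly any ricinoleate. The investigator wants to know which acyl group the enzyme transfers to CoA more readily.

Acyl-CoA alone can invert the answer. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter well. Despite the unlabelled oleoyl-CoA, nearly all transferred ricinoleate becomes free acid.

For each acyl group, count acyl-CoA in the aqueous phase and precipitated albumin, and free acid in the chloroform phase after thin-layer chromatography. Add these, subtract the empty-vector total, and divide by specific radioactivity. Run a parallel reaction with excess dithionitrobenzoic acid, a CoA scavenger. Both products should fall to traces, whereas phospholipase release would persist.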